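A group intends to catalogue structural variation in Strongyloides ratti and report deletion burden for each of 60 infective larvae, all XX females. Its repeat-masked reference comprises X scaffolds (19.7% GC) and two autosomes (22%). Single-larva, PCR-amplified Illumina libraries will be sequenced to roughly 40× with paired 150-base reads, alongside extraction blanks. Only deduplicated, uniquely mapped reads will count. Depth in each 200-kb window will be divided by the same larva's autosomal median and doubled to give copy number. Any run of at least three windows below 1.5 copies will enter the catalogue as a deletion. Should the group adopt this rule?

A single larva releases very little DNA, so each fragment reaches the sequencer only after repeated amplification. At every cycle, extremely AT-rich fragments tend to be copied less efficiently, partly because they can melt at the extension temperature. Near 20% GC, recovery can fall steeply with small changes in composition. A typical X fragment, at 19.7%, therefore starts at a disadvantage against an autosomal fragment at 22%, and that disadvantage compounds, though findings vary among laboratories on whether a substantial X deficit results.

Deduplication then removes surplus copies but cannot restore molecules that were never sequenced. Repeat masking and unique mapping limit ambiguous placements, and blanks reveal contamination, but none addresses this loss. True X hemizygosity is excluded because every larva is XX. Counting noise is also negligible, since a fully mappable 200-kb window at 40× holds about 27,000 read pairs.

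Next, each X window is divided by a median drawn from the more GC-rich autosomes. A depth just under 75% of that median, or about 30×, is enough to put intact sequence below 1.5 copies. The stated figures do not establish that the bias will be this large, but it is plausible, particularly in windows poorer in GC than the X average. Requiring three consecutive windows gives little protection, because neighbouring windows often share composition and would fall together.

Finally, those runs are summed for each larva. Lysis yield and amplification differ between tubes, so the strength of the bias will differ too. Library quality could then appear as biological variation in deletion burden, concentrated convincingly on the X.

The group should not adopt the rule as written. Expected depth should first be fitted against fragment GC within each library, using mappable autosomal sequence, whose short fragments overlap the X in composition, and the threshold should be applied to corrected window depths. One check should follow, namely whether each larva's corrected X windows centre on two copies without a remaining GC trend. If they do, its calls can enter the catalogue. If they do not, that library should be left out of the burden comparison.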